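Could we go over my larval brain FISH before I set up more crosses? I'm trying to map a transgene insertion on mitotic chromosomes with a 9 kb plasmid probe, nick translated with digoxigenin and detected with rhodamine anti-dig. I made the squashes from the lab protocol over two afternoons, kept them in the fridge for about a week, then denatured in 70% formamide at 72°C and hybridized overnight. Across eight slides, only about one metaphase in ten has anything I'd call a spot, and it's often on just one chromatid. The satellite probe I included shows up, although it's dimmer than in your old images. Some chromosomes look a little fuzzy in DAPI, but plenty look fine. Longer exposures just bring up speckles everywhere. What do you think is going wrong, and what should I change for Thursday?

My best bet is insufficient sensitivity, since 9 kb is marginal with one antibody layer. Add a fluorescent secondary, or use peroxidase anti-dig with tyramide.

The speckles could be oversized probe or antibody aggregates. Check that the fragments run at 200 to 500 bp, and spin the antibody.

The dim satellite and fuzziness also suggest damaged DNA. Make fresh squashes with only a few minutes in acetic acid, dehydrate promptly, store dry, and denature for exactly two minutes at 70°C, measured inside the jar.

On Thursday, compare old and fresh slides, with and without amplification. A brighter satellite on fresh slides implicates preparation or storage. Trust only spots on both sisters.

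Hold off on extra crosses. If the insertion is euchromatic, polytene FISH or inverse PCR will be easier anyway.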